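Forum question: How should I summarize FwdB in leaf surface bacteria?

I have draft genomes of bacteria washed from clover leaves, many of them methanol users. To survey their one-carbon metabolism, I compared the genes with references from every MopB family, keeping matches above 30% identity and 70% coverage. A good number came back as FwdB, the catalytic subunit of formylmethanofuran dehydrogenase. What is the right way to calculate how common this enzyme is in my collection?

Best answer: Most people count genomes by best match, trusting a complete reference set to separate the families. That can overcount FwdB, because its relative FhcB is a scaffold protein that kept the fold and lost the cofactor. An absent ligand costs almost nothing in an alignment score, so FhcB can be labeled FwdB even when both are represented. NuoG inflates cytoplasmic formate dehydrogenase counts in the same way.

Recover the complete genes from your DNA sequences and translate them with any selenocysteine preserved. Align all of them, including the top scorers, with characterized FwdB and FhcB. Use a FwdB of known structure to identify the column that ligates the metal. Cysteine or selenocysteine there keeps a candidate, while a clean alignment without either removes it. Fragments and doubtful alignments stay unresolved. Compare these decisions with a tree and the adjacent genes.

Then divide genomes with a retained sequence by genomes surveyed, both with and without unresolved cases. State the share of hits removed, since there is no established correction factor. Even the retained genes indicate only potential activity.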